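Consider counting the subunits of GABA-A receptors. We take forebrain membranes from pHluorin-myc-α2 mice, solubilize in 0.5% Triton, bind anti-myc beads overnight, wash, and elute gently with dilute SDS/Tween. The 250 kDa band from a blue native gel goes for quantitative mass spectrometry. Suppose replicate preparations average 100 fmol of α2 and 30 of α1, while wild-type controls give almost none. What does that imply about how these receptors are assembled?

Let's start with what we selected. The beads catch tagged α2, and the nearly empty wild-type control tells us that α1 comes down because of that tag. A band near 250 kDa fits a single pentamer, which ordinarily contains two α subunits, two β and one γ.

Could the α1 belong to separate receptors that came along with tagged neighbours? If they stayed attached, they would run at roughly 500 kDa or more, outside our slice. They would therefore have to remain linked through Triton extraction, overnight binding and washing, then separate during elution or electrophoresis. Dilute SDS could do that, and the wild-type control would not reveal it. But explaining all our α1 takes 15 fmol of passenger receptors for 50 fmol of tagged ones, nearly one for every three. Tightly scaffolded synaptic clusters tend to stay in the Triton-insoluble pellet, while the extracted receptors are mostly dispersed in separate micelles. A small contribution is plausible, but that much is unlikely, especially as pentamers with two different α subunits are well established.

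Now we can count. We have 130 fmol of α subunits, giving 65 fmol of pentamers. Each captured receptor needs at least one α2, so the 30 fmol of α1 occupies 30 fmol of mixed receptors. Those use 30 fmol of α2, leaving 70 to make 35 fmol of α2/α2 receptors. This assumes that α3 and α5 contribute little, which we can check in the same spectra, since they would take up some of those apparent α2/α2 positions.

So we conclude that α1 and α2 frequently assemble in the same pentamer. Roughly 45% of the recovered receptors are α1/α2 and 55% are α2/α2. Those proportions describe the extractable α2-containing receptors in this band, since our purification does not sample α1/α1 receptors.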